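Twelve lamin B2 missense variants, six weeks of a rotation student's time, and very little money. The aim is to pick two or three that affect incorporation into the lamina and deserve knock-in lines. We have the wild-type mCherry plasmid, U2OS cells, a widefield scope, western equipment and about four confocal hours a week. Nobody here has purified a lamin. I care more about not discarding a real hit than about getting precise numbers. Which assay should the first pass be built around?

Build it around detergent extraction of transfected cells, read on the widefield. It is cheap and asks whether the protein is held in the lamina, which matters because a farnesylated lamin can make a convincing rim without assembling properly.

- Spend weeks one and two on mutagenesis and sequencing, while piloting extraction with wild type. Keep mCherry at the N terminus so that the CaaX motif is processed, and make an assembly-defective control, such as a large rod deletion.
- Also make wild type and each variant with the CaaX cysteine changed to serine, which takes one extra primer pair. Removing the anchor may expose hidden defects, though this is uncertain for B2. Score these unextracted for nuclear, mixed or cytoplasmic signal against the serine wild type, whose own rim will be weaker.
- In weeks three and four, run three independent transfections, using little DNA and waiting 48 to 72 hours so that cells divide and rebuild their lamina.
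- For each intact CaaX construct, fix one well directly. Extract two others for three to five minutes on ice with 0.5% Triton X-100 in cytoskeletal buffer, one at 100 mM NaCl and one at about 300 mM, then fix in 4% formaldehyde. Adjust the harsher condition until wild type just begins to come out.
- Image at least 100 transfected cells per condition at fixed exposure. Outline nuclei with DAPI and compare mCherry distributions with and without extraction, also scoring aggregates, nucleoplasmic signal and nuclear shape blind.

Coat the glass with poly-lysine and pipette gently, as extracted cells lift easily. Choose fields in the DAPI channel and record the fraction still mCherry-positive, because fully extracted cells look untransfected and your strongest hit could otherwise be missed.

Keep anything abnormal on any measure, in either background, in two of three runs. Use the last fortnight for soluble versus pellet westerns and confocal imaging of the shortlist. Endogenous lamins can cause false negatives in both backgrounds, so also retest the apparent negatives under lamin B2 knockdown, using a 3' UTR siRNA that spares your construct.

If extraction proves erratic on coverslips, make the fractionation western your primary assay. FRAP is best saved for finalists, since B-type lamins recover too slowly to screen twelve in four hours a week. Include their serine versions, as the anchor can keep even a poor assembler looking immobile.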